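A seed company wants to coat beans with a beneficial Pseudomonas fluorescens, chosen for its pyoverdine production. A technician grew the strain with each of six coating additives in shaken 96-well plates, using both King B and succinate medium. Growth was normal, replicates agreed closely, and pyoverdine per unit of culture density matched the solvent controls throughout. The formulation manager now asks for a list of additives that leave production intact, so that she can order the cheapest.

**1. Can the list be drawn up from these data?**

Not yet. Even shaken wells can lack oxygen, which may hold down pyoverdine in the controls and hide an inhibitor. Both media shared that vessel, so their agreement does not settle the matter.

**2. What should precede the order?**

Retest all six additives at the highest screened dose allowing normal growth. Use 5 mL of succinate medium in 50 mL Erlenmeyer flasks at 180 rpm, with matched plates alongside. Give each format solvent controls and at least three biological replicates. At comparable growth phases, read supernatant A405, subtract additive-only blanks, and divide by culture density. Calculate R = treated/control within each format, with a confidence interval.

**3. Which additives qualify?**

List those whose intervals exclude a meaningful loss in both formats, and state the conditions. If the formats disagree, report both and run a dose response in the responsive one before buying. Evidence for this masking is narrow, so only the retest will show whether it affects this strain.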